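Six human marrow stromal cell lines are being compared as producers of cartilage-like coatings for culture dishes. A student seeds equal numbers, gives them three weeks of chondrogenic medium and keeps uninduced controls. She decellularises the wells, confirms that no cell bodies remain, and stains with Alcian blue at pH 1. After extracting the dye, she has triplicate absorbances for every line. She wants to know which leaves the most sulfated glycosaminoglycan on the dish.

**1. When does extracted Alcian blue overrate a line?**

It does so when induced cells stain internally, making poor matrix producers as blue as good ones. You must then locate the stain by microscopy first and count only extracellular matrix.

**2. Can that happen in these wells?**

No. The cells were removed before staining, so the dye is bound to deposited material.

**3. How should she compare the lines?**

She should use the absorbances as usual, subtracting the reagent blank, checking induced wells against controls and ranking the means. Differences within replicate scatter are ties.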